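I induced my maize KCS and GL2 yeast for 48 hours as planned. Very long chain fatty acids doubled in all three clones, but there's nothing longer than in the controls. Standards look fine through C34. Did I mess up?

No, nothing here suggests a mistake. A doubling in all three clones is good evidence that induction worked and the KCS is active, and your standards show that the GC can see longer products. Assuming you used GAL1, I'd suspect the expression conditions first. After 48 hours on galactose, a maize KCS and GL2 can just make more of yeast's usual chain lengths, even when the pair is capable of 30:0.

Put both genes behind the constitutive GPD (TDH3) promoter on high-copy plasmids, and grow in selective glucose medium for 72 hours at 30°C. Change promoter, sugar and time together, since it's unclear which matters. Use a diploid with its own elongase intact, such as INVSc1 or BY4743, as haploid elo deletion strains may hide extension.

Meanwhile, reintegrate your existing traces by chain length, normalised to internal standard and cell mass, to see which products account for the doubling. Then run three clones of each of these under the new conditions, beside empty vectors:

- Compare the pair with each gene alone. Even a small 30:0 peak unique to the pair supports extension, which you should confirm in a second diploid. Matching profiles for the pair and KCS alone mean the increase comes from the KCS.
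- Test Arabidopsis CER6 with and without CER2. The shift from 28:0 to 30:0 confirms that your cultures and extraction can deliver longer chains.
- Pair GL2 with CER6, since CER2-like proteins extend the range of only certain KCS partners. If 30:0 or longer appears here but not with your KCS, GL2 works, and a maize KCS closer to CER6 is your next candidate.

If CER2 works and GL2 doesn't, check for tagged GL2 by western blot and try a codon-optimised version, since GC-rich maize genes can express poorly in yeast.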